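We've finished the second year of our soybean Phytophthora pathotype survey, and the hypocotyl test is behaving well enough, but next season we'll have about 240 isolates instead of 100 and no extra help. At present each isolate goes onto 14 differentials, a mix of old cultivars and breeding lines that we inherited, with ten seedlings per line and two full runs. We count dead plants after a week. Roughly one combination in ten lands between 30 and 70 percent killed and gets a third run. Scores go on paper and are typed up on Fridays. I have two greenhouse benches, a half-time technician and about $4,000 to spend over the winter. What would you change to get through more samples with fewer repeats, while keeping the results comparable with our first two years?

I'd drop the automatic second run and repeat only intermediates, failed pots and surprising virulences, plus a random tenth of isolates. That means about 40,000 seedlings instead of 70,000. First, rescore your existing data using run one alone. If about 95 percent of clear calls match the final result, switch.

Keep the same differentials, ten seedlings, cutoffs and seven-day reading, since these protect comparability. Check whether intermediates cluster in particular lines, because inherited seed is often mixed. Test suspect stocks with known isolates, replace them with authenticated seed of the same lines, and start multiplying now. If intermediates cluster by date, tighten culture age, seedling age and humidity after inoculation.

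Run about 15 isolates weekly (210 pots, with the next batch growing on the second bench), allowing 20 weeks with repeats. Include Williams as the susceptible check and two isolates from earlier years to reveal drift.

I'd spend roughly $1,200 on seed, $800 on a humidity tent and temperature loggers, $300 on a tablet and the rest on supplies. Enter counts at the bench into a sheet that flags repeats, so you can resow that day.

If space still runs short, test every isolate on Rps1a, 1c, 1k, 3a and 6, and a random 100 on the full set, using only those for comparing pathotype complexity across years.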